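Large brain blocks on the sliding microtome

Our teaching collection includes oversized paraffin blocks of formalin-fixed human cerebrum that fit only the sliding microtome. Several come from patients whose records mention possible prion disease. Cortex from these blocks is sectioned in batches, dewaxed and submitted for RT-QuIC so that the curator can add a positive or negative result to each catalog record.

1. Face every block with an unused blade, then fit another for sampling, because blades transfer prions.
2. Resample doubtful specimens and reactive controls the same way. Chance signals may vanish on reruns, but contamination can persist.
3. Afterward, titrate known positives alongside dozens of similarly prepared negatives, enough to reveal sporadic reactions.
4. Read all results at whichever single dilution discriminates best, beginning with 10⁻⁴ tissue (one part 10% homogenate per thousand). At 10⁻² to 10⁻³, false signal is a greater danger than inhibition, though laboratories' experiences vary.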